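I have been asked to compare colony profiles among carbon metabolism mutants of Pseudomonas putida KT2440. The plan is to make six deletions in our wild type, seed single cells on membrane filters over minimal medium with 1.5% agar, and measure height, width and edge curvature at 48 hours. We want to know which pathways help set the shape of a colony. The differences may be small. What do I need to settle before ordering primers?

The parent comes first, because all six mutants will inherit its behaviour. Ours swims. I would be tempted to dismiss that on 1.5% agar, but there is a motile E. coli K-12 strain whose single cells grow into visibly asymmetric colonies within 24 hours on filters over agar that hard. Its flagellin deletion, ΔfliC, makes highly symmetric ones. Similar irregularity here could bury a modest change in curvature.

I can't assume that P. putida does the same, or that removing flagellin would help it, so I will find out before building anything.

1. I will grow the wild type in our minimal medium, keeping it in exponential phase below OD600 0.6.

2. I will dilute it, filter a small aliquot onto the membranes intended for the assay, and confirm under the microscope that the cells lie apart. Merged colonies would look irregular for an unrelated reason.

3. I will grow about 20 colonies on our own agar at 30 °C and compare their roundness and size at 24 and 48 hours.

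4. If they are round and consistent, I will keep the wild type as the parent.

5. If they are irregular, I will make a matched ΔfliC strain and grow the two side by side. I will adopt the deletion if its colonies are rounder and less variable.

6. If I adopt it, it becomes both the control and the background for all six mutants and any later reporter. Otherwise, I would be mixing the effect of a metabolic gene with the effect of having flagella.

The deletion would cost us swimming and whatever the filaments contribute to the colony matrix. That is acceptable for a question about carbon metabolism. I will seed the wild-type filters this week and start the six deletions once the parent is chosen.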